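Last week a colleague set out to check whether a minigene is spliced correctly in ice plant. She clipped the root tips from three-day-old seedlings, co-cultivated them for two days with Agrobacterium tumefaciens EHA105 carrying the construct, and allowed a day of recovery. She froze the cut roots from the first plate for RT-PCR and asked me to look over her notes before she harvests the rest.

The infection is fine, but she should collect cotyledons from the remaining plates. Clipping the root raises the share of seedlings transformed, yet EHA105 expression at this age appears mainly in cotyledons, and roots show no GUS staining. A missing band from her frozen roots would therefore say little about splicing. She should snip off the cotyledons, blot them and freeze them at once, leaving the rest behind. Evidence for this pattern is limited, so she should confirm it by staining whole seedlings infected in parallel with intron-containing GUS.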